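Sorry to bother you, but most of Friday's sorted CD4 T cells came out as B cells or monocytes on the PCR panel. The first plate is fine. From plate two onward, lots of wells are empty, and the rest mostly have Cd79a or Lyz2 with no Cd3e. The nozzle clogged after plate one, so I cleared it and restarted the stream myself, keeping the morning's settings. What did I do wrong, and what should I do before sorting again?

Most likely the drop delay was wrong after the restart. Clearing a clog can shift the breakoff, so the old settings sort the wrong droplet, giving empty wells or neighbouring B cells and monocytes. It's an easy thing to miss.

Before sorting again, clean the nozzle, let the stream stabilise and recalibrate the delay with beads. Check plate alignment too, since a shifted side stream also empties wells. Then sort a few hundred cells into a tube and reanalyse them, expecting over 95% purity. If that fails, ask the operator to check the nozzle and gates.

Repeat these checks after every clog, and filter cells through 35 µm mesh just before loading. Keep plate one and redo the rest.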